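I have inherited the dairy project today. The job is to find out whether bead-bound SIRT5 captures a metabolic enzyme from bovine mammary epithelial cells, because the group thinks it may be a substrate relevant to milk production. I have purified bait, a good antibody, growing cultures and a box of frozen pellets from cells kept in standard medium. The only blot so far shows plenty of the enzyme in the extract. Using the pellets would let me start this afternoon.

Before I thaw anything, I need to think about what the bait would recognize. It probably prefers the acylated enzyme, and those cells had active sirtuins until harvest. That handsome band could be almost entirely product. Adding inhibitor to the pellets would only protect whatever modification remains, so an empty lane would tell me very little.

I will start from live cultures instead. Half get 10 mM nicotinamide for 24 hours, and half get vehicle. From each I will put about 500 µg of cold lysate on 30 µg of bait, with a tag-only tube beside it, and leave them overnight at 4°C with no NAD⁺ added. After five washes I will score each band against its own input, since treatment could shift expression.

I am borrowing this exposure from another sirtuin and cell type, on slender evidence. I should watch viability and immunoprecipitate the enzyme from spare dishes lysed with 10 mM nicotinamide and 1 µM trichostatin A. I will probe for succinylation and malonylation as well as acetylation. Even if capture improves, I need to see direct deacylation before calling it a substrate.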